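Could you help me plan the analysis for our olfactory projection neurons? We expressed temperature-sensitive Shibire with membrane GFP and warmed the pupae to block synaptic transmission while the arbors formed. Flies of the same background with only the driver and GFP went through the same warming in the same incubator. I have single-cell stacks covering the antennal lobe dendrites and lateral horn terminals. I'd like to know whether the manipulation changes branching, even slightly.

A direct comparison of your two groups will do the job. With slight effects, I first ask whether the baseline could have moved. That can happen in tetanus toxin experiments whose sole control is IMPTNT-V, an inactivated version that may retain some activity and alter branching. The remedy there is to add reporter-only animals. Your warmed controls carry only driver and GFP, so that concern does not arise and you need no extra cross for it.

Hide the genotype labels and count branch points in the antennal lobe and lateral horn separately, since opposite changes could cancel in a total. Average within a fly if it contributed several cells. In each region, take the Shibire mean minus the control mean and attach a confidence interval. Confirm that labeling is similarly bright, and call a change negligible only if the interval rules out the sizes you care about.

Describe the outcome as an effect of Shibire. It also disrupts vesicle trafficking, so a claim about neural activity would need a repeat with Kir2.1.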